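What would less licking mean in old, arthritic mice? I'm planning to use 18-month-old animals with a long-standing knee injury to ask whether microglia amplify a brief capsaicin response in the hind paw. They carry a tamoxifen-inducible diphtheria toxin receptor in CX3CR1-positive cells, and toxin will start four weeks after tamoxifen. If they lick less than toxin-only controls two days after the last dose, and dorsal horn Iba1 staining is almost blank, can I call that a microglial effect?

Not from those observations alone. In this kind of mouse, toxin can take out dorsal root ganglion (DRG) macrophages along with microglia. Four weeks without tamoxifen protects only populations that have been replaced, and a spinal section tells you nothing about the ganglia.

The time course is known in young adult, uninjured mice of one such line. There, DRG macrophages are low on day 2 and near normal on day 3, while spinal microglia stay largely absent through day 4. For old, injured animals, treat the day 2 overlap as a risk and day 3 as a first guess, because the window might shift.

You can check it as follows.

1. Prepare pilot animals of the same age and injury history, including toxin-only controls.
2. Use the regimen intended for the main cohort. A starting point from young mice is four intraperitoneal tamoxifen doses (150 mg/kg, every 48 hours), your four-week wait, then two toxin doses (50 µg/kg, 48 hours apart). Check that older animals tolerate it.
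3. Take tissue two and three days after the last dose. Count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin.
4. If nothing but microglia is depleted on either day, your original schedule is fine. Otherwise, wait until DRG and skin match controls while microglia remain low, adding later samples as necessary.
5. Inject capsaicin and measure licking on the chosen day, then collect and stain those tissues from the animals you scored.

Whether waiting changes the behavioural answer has not been established. Cells that refill a ganglion may not work like the originals, and no choice of day distinguishes spinal from brain microglia.

Call the effect microglial only if the tested mice lack microglia and have control-level DRG and skin counts. If those conditions never coincide, describe it as an effect of losing microglia and macrophages together.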